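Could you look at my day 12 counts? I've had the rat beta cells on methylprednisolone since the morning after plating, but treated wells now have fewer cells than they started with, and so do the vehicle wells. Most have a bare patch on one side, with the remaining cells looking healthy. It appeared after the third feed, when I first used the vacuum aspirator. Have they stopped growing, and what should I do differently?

You most likely aspirated the cells off. A one-sided bare patch that appeared with the vacuum, in both groups and with healthy survivors, is typical of mechanical loss, so these counts can't tell you whether growth stopped. Check whether the patches match where the tip went in.

For the next run, I'd make these changes:

1. Go back to a hand pipette, drawing slowly from the wall with the tip clear of the bottom.
2. Change only half to two thirds of the medium, with steroid at its usual final concentration in the replacement. Work a few wells at a time so none dry out.
3. Run warm medium gently down the wall, because a direct jet also strips cells. Treat fixation and washes the same way.
4. Image whole wells at baseline and before and after a feed, so any loss is obvious. If cells still lift, try a fresh batch of coating.

You can still learn something from this plate. If it is live, give EdU for 48 to 72 hours and compare the percentage of labeled beta cells in intact areas of treated and vehicle wells. If it is fixed, stain for Ki67 and insulin. Higher labeling with steroid would show that they are still responding, but you'll need to repeat the run to measure the gain in cell number.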